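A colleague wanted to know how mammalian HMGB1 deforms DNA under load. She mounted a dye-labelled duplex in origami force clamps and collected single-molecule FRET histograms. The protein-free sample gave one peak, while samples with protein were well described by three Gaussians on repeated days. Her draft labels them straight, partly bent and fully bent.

The partly bent assignment is premature. Protein and origami together can generate reproducible middle density that no protein-free control reveals. She should measure the same labelled duplex with HMGB1 but without origami, under matched conditions. If the density disappears there, yet persists on origami across sequences, proteins and forces, including zero, she should fit it as a fixed-area background Gaussian and calculate bending as A_bent/(A_bent + A_unbent). If it remains on the duplex or tracks force, she should leave its area free and investigate dye effects, fast exchange or a real intermediate.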